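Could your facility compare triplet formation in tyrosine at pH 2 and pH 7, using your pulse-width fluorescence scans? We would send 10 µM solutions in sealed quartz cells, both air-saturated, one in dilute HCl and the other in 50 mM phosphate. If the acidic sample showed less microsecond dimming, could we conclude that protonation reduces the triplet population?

Your samples would differ in how quickly protons can be exchanged, as well as in pH. Wherever light disturbs an acid–base balance, the speed of recovery decides whether the resulting brightness change falls inside the measurement window.

In your HCl sample, tyrosine's carboxyl group is near its pKa and has little help in re-equilibrating. Any slow brightening would pass for a smaller triplet, so your conclusion wouldn't yet follow. We can't predict whether tyrosine does this, or in which direction it would err.

Tryptophan gives us reason to check. Without buffer, its fluorescence in acid climbs over about 0.5–10 µs and obscures the triplet, probably through light-induced protonation changes. Adding 40 mM HEPES or Tris suppresses this, evidently by hastening exchange. Please send tyrosine in 0, 5, 20 and 40 mM HEPES, all adjusted to pH 2, plus a neutral sample in 40 mM. If the acidic curves converge at our highest irradiance, we'll compare the two 40 mM samples.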